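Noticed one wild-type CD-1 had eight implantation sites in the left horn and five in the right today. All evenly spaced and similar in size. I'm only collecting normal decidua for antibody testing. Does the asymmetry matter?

No, eight and five is normal, and thirteen sites is a typical total for a CD-1. Each ovary ovulates independently and mouse embryos don't cross between horns, so the two sides often differ. Even spacing and similar size are what you want to see, so go ahead and use sites from both horns.

For antibody testing on sections, leave the myometrium on and keep a little interimplantation uterus, which gives you undecidualized tissue for comparison. Note the day of pregnancy on the blocks, since many decidual markers shift quickly.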